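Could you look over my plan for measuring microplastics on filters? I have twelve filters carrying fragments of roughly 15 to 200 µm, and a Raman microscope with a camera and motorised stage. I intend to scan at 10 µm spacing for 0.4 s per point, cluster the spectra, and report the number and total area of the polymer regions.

Take your counts and areas from an optical image, and use Raman only for identity. Short exposures leave weak spectra unassigned, especially at edges, so your scan could find only about half the particles and a third of their area.

1. Clamp each filter flat and photograph it in darkfield, giving the smallest fragment more than about 50 pixels. Deposit less if fragments touch.
2. Blur lightly and threshold against the Gaussian-weighted local mean minus a constant. Start with windows of 49 pixels for large fragments and 9 for small ones.
3. Tune the settings against several hand-marked images, checking misses and false detections separately.
4. Collect about 20 s of signal near each centre, well inside the material, and match it to a library. Try several positions on a few fragments to confirm that one suffices.
5. Count the confirmed plastics and sum their optical areas.

Experience with mapping differs between labs, so scan one field as you intended and divide its mapped area by the confirmed optical area to see your own recovery.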